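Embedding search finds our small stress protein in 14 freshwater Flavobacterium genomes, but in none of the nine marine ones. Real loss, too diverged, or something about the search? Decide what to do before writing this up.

I shouldn't call this a loss yet. My first suspicion is that the small gene wasn't annotated in the marine genomes, so the search never saw it. A clean habitat split could also reflect ancestry or different annotation pipelines.

1. I'll start with tblastn against the nine assemblies, using several freshwater queries, an E-value cutoff of 10 and no low-complexity filtering. An intact hit missing from my protein set means an ORF calling problem. If it was in the set, I need to inspect its rank and my cutoff.

2. Next I'll find the conserved flanking genes and translate the interval in all six frames. A similarly sized ORF there suggests divergence, which I can test with an HMM built from the 14, also run against all marine ORFs above 20 codons.

3. If the neighbours are joined on one contig with the gene absent or disrupted, and nothing turns up elsewhere, absence is credible. A contig break is inconclusive, and I'll check completeness and reads where available.

As a control, I'll confirm that these searches recover my most divergent freshwater member when it is held out. If I ranked mean-pooled ESM-1b vectors by cosine, which can miss short, divergent relatives, I'll also rerun with Manhattan distance on unnormalised vectors. That isn't always better, so it gets the same control against a whole genome. Then I'll map presence onto a species tree with outgroups, since nine related genomes could represent one loss, or the freshwater lineage could have gained it. Until then, the wording is "not detected in nine marine genomes".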